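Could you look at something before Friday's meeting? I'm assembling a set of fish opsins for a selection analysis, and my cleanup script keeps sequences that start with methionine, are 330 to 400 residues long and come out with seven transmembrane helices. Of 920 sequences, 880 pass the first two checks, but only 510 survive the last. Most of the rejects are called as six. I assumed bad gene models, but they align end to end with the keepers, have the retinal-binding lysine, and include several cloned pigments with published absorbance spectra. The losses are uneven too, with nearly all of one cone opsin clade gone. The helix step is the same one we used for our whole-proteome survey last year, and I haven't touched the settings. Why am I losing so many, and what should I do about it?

Your helix predictor is almost certainly undercounting real opsins. A tool that does well across a proteome can do badly within one family, even one as familiar as GPCRs. Relatives share borderline helices, so one weakness can recur hundreds of times and remove a whole clade. The likeliest miss is helix seven, which is relatively polar and carries the retinal-binding lysine.

To confirm, map the predicted helices for a dozen rejects, including the cloned pigments, onto an alignment with bovine rhodopsin. Look for a missing or weak call around Lys296. If you instead see one unusually long helix, two neighbours have been merged. DeepTMHMM or TOPCONS will give you a second opinion, but check them on cloned pigments from each clade first, since the same tool can do well on one set of GPCRs and poorly on another.

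Either way, I'd drop the helix filter and return to the 880. Keep sequences that cover all seven helical regions in the alignment, have the lysine, and lack frameshifts or large internal gaps. Build a quick tree with reference opsins to check identity, and use the cloned pigments as positive controls for the new filter. If you need topologies, use curated annotations or a consensus of predictors constrained by known opsin structures. Glance at the 40 earlier rejects too, since some may be usable.

Rerun any selection analysis done on the 510, because losing a clade biases the results. For Friday, bring retention per clade under both filters. Last year's survey also deserves a check if it relied on exact helix counts.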